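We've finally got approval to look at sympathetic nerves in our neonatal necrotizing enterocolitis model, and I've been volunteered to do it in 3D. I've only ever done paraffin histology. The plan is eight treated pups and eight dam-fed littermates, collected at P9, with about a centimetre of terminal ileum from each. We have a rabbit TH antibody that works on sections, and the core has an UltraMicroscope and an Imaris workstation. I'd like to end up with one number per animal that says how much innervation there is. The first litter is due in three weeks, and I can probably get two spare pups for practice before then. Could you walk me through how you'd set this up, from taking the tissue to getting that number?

I'd use iDISCO+ and report TH-positive fiber length per millimetre of ileum. Normalizing to tissue volume could make edema look like nerve loss.

1. Test your antibody now on methanol-treated frozen sections. Use the spare pups to compare 1:250, 1:500 and 1:1,000, plus a no-primary control, and take them through the entire analysis.

2. Collect at a fixed distance from the cecum, flush gently and trim the mesentery consistently, without pulling. Fix unstretched in 4% PFA overnight at 4°C, keeping an adjacent piece for H&E injury scoring.

3. Dehydrate through methanol, delipidate overnight in two parts dichloromethane (DCM) to one part methanol, and bleach overnight in cold 5% peroxide in methanol. Rehydrate, then permeabilize and block for a day each.

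4. Stain at 37°C for three to four days in primary and two to three in Alexa 647 secondary, washing for a day after each. Include both groups in every batch.

5. Embed in 1% agarose for handling, dehydrate, treat with DCM and clear in dibenzyl ether. Use a fume hood and polypropylene tubes. Processing takes over two weeks, so start practicing immediately.

6. Image TH and 488 nm autofluorescence with both sheets, aiming for 1 to 2 µm pixels and 2 to 3 µm steps. Keep settings fixed and avoid saturation.

7. In Imaris, build Surfaces from both channels and rotate them, looking for steps where muscle ends. The outer muscle can peel off with the myenteric plexus yet look intact by eye, mimicking nerve loss. Check doubtful patches in slices, keeping intact wall even if TH is weak.

8. Mask the wall over a 2 to 3 mm stretch with both plexus layers intact, chosen by a predefined rule, excluding mesentery and mucosa. With TH visible, cut out bundles arriving from outside, which inflate the total. Subtract background, trace with Filaments and divide total fiber length by segment length. Work blinded, check a few regions by hand and account for litter in the statistics.

If tracing is unreliable, use thresholded TH volume per millimetre, which is easier but more sensitive to brightness. If tubes image poorly, opened whole mounts on a confocal work well at P9.

TH also labels some intrinsic neurons, so exclude cell bodies and describe the fibers as predominantly sympathetic. Record gut circumference and body weight too, since treated pups will probably be smaller, and decide beforehand how to handle necrotic regions. Compare the excluded fraction between groups, since you could be discarding the worst disease.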